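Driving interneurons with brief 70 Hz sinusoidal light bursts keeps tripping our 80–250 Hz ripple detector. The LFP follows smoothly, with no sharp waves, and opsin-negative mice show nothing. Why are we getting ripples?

Most likely your detector is picking up the 70 Hz response itself. An 80 Hz filter edge is gradual, so a strong signal just below it gets through, and short bursts spread energy further. A 50 ms burst spreads roughly 20 Hz either side, so even a steep filter passes some of it. Your opsin-negative controls argue against a light artifact.

Compare spectra of the unfiltered LFP during flagged events and spontaneous ripples. Search from about 40 Hz, since starting at 80 Hz or using the filtered trace can hide a 70 Hz peak. Also check when the detections occur:

1. A single peak at 70 Hz, with detections throughout the burst, means filter leakage. The raw cycles will be about 14 ms apart. Count these events separately as driven gamma. A steeper filter with a lower edge around 110 Hz reduces them, but loses slower ripples, and you still need to check each event's peak.

2. Detections at burst onset and offset point to spectral spread. Lengthen the bursts and ramp them over a few cycles.

3. Narrow peaks at 140 or 210 Hz are harmonics, since neural responses are rarely perfectly sinusoidal. Drive at 65 Hz and they should move to 130 and 195 Hz. Fit and subtract the stimulus-locked components before detection.

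For a quick check, add a synthetic 70 Hz burst of matching size and duration to baseline LFP and run your detector. Avoid a notch filter, which can ring.

If you don't need ripples during stimulation, simply exclude each burst plus about 50 ms either side. Otherwise, require an accompanying sharp wave and a spectral peak distinct from the drive and its harmonics.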